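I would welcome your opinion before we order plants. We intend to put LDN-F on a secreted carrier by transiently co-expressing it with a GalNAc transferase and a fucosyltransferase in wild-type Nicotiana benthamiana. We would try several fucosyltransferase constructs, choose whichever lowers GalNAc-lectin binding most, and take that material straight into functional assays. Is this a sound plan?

Your screen is sound, but it cannot choose the winner. Binding disappears when GalNAc is absent as well as when fucose masks it. In these plants, a construct can erase the signal while making limited LDN-F and much fucosylated terminal GlcNAc.

Begin with Schistosoma mansoni FucTD or FucTE. With CeGalNAcT and the carrier kappa-5, they yield mainly LDN-F and no detectable side product, although another carrier could behave differently. Use a final optical density of 0.1 to 0.5 per Agrobacterium culture and harvest apoplast fluid at five to six days. Run your lectin assay and a 290-2E6 antibody blot beside a control lacking added fucosyltransferase.

Then add the deciding measurement, once per combination. Label glycans released from purified carrier with anthranilic acid, and compare negative-ion MALDI-TOF spectra before and after joint β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. The side product survives digestion and sits 203 Da below LDN-F.

If you see neither product, check loading and enzyme activity. If the lighter one is substantial, declare a mixture or change enzyme and remeasure. Otherwise, start functional assays once LDN-F dominates and the lighter peak is absent.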